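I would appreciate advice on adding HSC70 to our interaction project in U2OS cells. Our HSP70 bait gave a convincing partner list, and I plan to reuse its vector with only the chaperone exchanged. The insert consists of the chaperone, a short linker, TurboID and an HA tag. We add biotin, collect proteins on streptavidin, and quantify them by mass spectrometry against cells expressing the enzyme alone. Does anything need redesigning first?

Go ahead with the vector you have. Copying a design between these paralogs is hazardous when partners are trapped through a fused wild-type ubiquitin, whose lysine 48 probably promotes destruction of HSC70 conjugates. Those baits need K48R. Yours labels its neighbors with TurboID and contains no fused ubiquitin, so there is no such residue to change. Check expression, localization and biotinylation as you normally would, then process both baits alongside the enzyme-only control with equal labeling times and replication. Interpret the enriched proteins as neighbors of each chaperone.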